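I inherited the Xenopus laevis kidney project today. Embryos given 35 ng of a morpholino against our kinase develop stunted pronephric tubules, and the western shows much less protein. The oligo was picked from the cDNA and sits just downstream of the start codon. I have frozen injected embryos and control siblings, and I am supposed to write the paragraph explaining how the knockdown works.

Writing "translation was blocked" now could give the wrong mechanism, because mis-splicing would lower protein too. I need the genomic map first. A target crossing a junction might trap the intron with only about 12 consecutive bases paired, though evidence is sparse. A target inside an internal exon might cause skipping, as even start-codon oligos can. I'll run RT-PCR from the surrounding exons at 35 ng, looking for longer and shorter products. I'll use DNase-treated RNA, include siblings and reactions without reverse transcriptase, sequence unexpected bands, and measure normal message against a reference.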